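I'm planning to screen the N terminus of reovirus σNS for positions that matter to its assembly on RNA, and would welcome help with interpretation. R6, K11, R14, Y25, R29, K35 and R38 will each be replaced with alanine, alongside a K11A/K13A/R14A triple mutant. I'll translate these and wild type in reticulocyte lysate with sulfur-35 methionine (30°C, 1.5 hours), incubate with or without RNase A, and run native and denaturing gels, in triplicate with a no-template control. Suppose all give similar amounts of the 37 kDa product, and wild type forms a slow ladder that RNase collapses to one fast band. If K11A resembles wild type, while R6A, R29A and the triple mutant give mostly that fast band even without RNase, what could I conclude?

If this screen misled you despite good controls, the likeliest reason would be that the fast band means different things in different lanes. The denaturing gel shows that full-length protein was made, but cannot show that it folded. Misfolded protein, however, tends to smear, aggregate in the well or be degraded. A discrete band in normal yield, running with RNase-treated wild type, argues against gross damage. A subtler defect in contacts between σNS subunits remains quite possible, since the ladder could need those contacts as well as RNA binding. That limits the mechanism you can claim, but the position would still matter to assembly.

Removing positive charge also speeds migration towards the anode. One to three charges could shift each rung a little, but would hardly merge a ladder into one band. K11A helps here, because it loses the same charge as R6A or R29A and keeps its ladder.

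Stray RNase in some reactions could also mimic the phenotype. It would have to strike the same mutants in every replicate, and enough to strip the complexes would probably reduce translation too, so similar yields make this unlikely. Those yields also argue against mutants simply falling below the concentration needed to assemble.

You could therefore conclude that R6 and R29 are each needed for efficient formation of RNA-dependent σNS complexes in this lysate, while the K11 side chain is individually dispensable. The triple mutant implicates K13, R14 or the combined loss of charge. Your R14A lane will help: if it fails too, R14 is enough to explain the triple, and if it assembles, make K13A next. Impaired RNA binding is a reasonable explanation, but claiming that these residues contact RNA directly would take binding and oligomerisation measurements on purified protein.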